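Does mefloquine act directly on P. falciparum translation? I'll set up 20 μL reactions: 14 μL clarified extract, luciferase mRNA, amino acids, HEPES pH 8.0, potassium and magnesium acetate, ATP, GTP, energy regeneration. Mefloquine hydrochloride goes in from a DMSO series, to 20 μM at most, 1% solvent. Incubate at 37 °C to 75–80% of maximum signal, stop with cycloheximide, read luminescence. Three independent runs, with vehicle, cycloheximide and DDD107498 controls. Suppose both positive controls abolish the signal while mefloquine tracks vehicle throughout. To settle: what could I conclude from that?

The light reports how much active luciferase the extract has made, so I need to ask whether translation could be inhibited while the light stays unchanged. A saturated endpoint could hide a slowdown, because an inhibited reaction might catch up. Stopping at 75–80% of maximum compresses small effects somewhat, but a halving of the rate should still show clearly. Signal independent of new synthesis would also hide inhibition, but its abolition by both controls would exclude that. Mefloquine could conceivably enhance luciferase activity, though it would have to cancel the inhibition almost exactly at every dose, which I find implausible.

My more serious question is how much drug is free. Mefloquine is lipophilic, and a reaction that is 70% extract offers protein and residual membrane to bind it. The controls, being chemically different, don't test this. However, mefloquine kills cultured parasites at roughly tens of nanomolar, several hundred to a thousand times below the top dose. Even 99% binding would leave about 200 nM free. Accumulation in living parasites doesn't readily close that gap, since much of it reflects membrane binding and trapping in the acidic vacuole, which don't raise the free concentration around cytosolic ribosomes. Binding could conceal a weak micromolar effect, but is unlikely to conceal one potent enough to explain killing.

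If mefloquine had no direct action on translation, I would expect exactly the pattern described, with a flat dose series beside two working inhibitors.

I would therefore conclude that mefloquine does not detectably inhibit P. falciparum cytoplasmic translation in this extract at up to 20 μM nominal concentration. That is good evidence against direct inhibition of the 80S machinery as its main antimalarial action, and suggests that any fall in protein synthesis in treated parasites is secondary. It doesn't exclude ribosome binding without inhibition, or effects on particular transcripts or organellar translation, which this reporter doesn't measure.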